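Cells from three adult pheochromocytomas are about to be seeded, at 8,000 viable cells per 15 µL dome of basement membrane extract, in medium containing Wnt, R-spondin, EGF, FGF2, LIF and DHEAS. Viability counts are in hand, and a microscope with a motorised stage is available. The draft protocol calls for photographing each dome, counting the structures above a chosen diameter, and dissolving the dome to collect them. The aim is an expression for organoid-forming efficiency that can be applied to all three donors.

Start with how a well develops. Around week one, a few cells leave the dome. Around week two, organoids begin appearing outside it. Inside, mesenchymal-looking cells form a web by about week three and contract into a dense cluster by about week four. Some donors are slower.

Let A be the outside organoids, B the newly formed organoid-like structures inside, D the dense clusters, and P the plated aggregates still visible. The draft protocol measures (B + D + P) / 8,000. The quantities wanted are:

Outside efficiency = A / 8,000.

Inside efficiency = B / 8,000.

The draft thus omits A entirely and includes objects that do not belong. A productive well could score zero, or score one for its cluster. Each step below follows from correcting this.

1. Observing A requires the whole well. Take wall-to-wall 4× tile scans spanning floor and dome depth at plating and weekly, with 10× or 20× views of any growth. The first scan fixes the dome boundary and identifies P.
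2. Preserving A requires careful feeding. Check whether outside organoids are attached or loose, withdraw medium gently by hand from a clear area, and examine it before disposal.
3. Comparing donors requires one size threshold and a stated culture day. Tabulate A, B and D separately, with D excluded from efficiency.
4. Collecting A requires keeping the medium and rinsing the surrounding floor before the dome is dissolved. Label D separately, because it shares markers with organoids but has no known role.
5. Verifying collection requires rescanning the emptied well and comparing recovery with the final count.

A zero at six weeks is provisional, as first passage can take up to about nine. Tumour identity needs separate comparison with the source tissue for synaptophysin, chromogranin A, SOX10 and nestin.

This sequence rests on limited observation, and the size of the undercount is unknown. Your own scans will reveal it for each donor.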